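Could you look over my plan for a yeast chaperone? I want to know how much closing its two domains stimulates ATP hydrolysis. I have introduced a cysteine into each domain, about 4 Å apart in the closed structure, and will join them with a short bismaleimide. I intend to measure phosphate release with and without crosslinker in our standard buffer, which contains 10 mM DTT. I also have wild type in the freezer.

Titrate DTT before accepting that baseline, and expect your untreated mutant to act closed already. Cysteines this near can form a disulfide that may survive 10 mM DTT.

Assay untreated, crosslinked and wild-type chaperone in 0, 10, 25, 50, 100 and 150 mM fresh DTT. Bismaleimide resists reduction, so a decline confined to untreated mutant suggests disulfide opening, while declines everywhere suggest general inhibition. Choose the lowest concentration where the untreated-to-crosslinked ratio bottoms out, and maintain it in both assays. You may need over 50 mM, but that figure rests on one helicase, so trust your own curve.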